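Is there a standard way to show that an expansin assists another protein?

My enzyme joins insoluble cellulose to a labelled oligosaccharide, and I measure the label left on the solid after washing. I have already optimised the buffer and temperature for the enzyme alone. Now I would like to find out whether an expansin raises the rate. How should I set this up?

Best answer: Vary pH from the outset, since enhancement may be undetectable in your optimised buffer. EXLX1, for example, barely stimulates the grafting enzyme HTG at its pH 5.5 optimum, yet helps most at 4.5 and moderately at 6–6.8.

Choose values below, at and above your optimum, including the physiological pH. At each, measure linear rates with expansin and with matched buffer, at least in triplicate. Subtract inactivated-enzyme blanks and give both fold change and absolute gain. Evidence from one protein pair cannot tell you which pH will suit yours.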